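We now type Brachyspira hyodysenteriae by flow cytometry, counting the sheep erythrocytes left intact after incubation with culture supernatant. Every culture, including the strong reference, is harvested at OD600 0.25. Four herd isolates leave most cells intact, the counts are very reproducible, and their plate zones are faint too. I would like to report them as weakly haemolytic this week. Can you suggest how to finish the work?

Add a harvest at OD600 0.55 before reporting. Some strains become strongly haemolytic only in denser culture, so even precise counts that agree with the plates can mislead. Test independent cultures at both densities, each against strong and weak controls harvested to match. Report an isolate as weak only if it destroys clearly fewer cells than the strong reference both times. If it draws level, report it as strong in capacity and density dependent. Meanwhile, all four are unresolved. Since 0.55 is only a working value, sample later if lysis is still increasing.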